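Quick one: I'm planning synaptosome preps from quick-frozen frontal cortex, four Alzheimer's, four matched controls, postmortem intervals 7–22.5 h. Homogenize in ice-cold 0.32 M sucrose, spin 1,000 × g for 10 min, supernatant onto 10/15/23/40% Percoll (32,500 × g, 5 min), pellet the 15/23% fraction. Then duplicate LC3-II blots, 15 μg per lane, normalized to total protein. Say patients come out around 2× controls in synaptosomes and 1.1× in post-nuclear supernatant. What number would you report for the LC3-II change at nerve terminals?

The main question is whether the extra LC3-II belongs to terminals or to something that travels with them. Frozen postmortem cortex gives less pure synaptosomes than fresh tissue, and the 15/23% interface will carry some endosomal, glial and other membranes. However, contamination resembling the bulk tissue would pull your ratio towards 1.1, so it wouldn't create a doubling. To do that alone, a contaminant supplying a fifth of the control signal would have to rise about sixfold in patients. The most credible candidate is autophagic vacuoles from plaque-associated dystrophic neurites. They could contribute, but those swellings are largely axonal and presynaptic, so they mainly limit your ability to say that the affected terminals are otherwise normal.

Postmortem delay can also alter LC3-II, but with matched groups it should mostly add scatter, and a general degradation difference should show in the supernatant too.

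The two ratios are compatible. If this compartment holds roughly a tenth of the supernatant's LC3-II, doubling it gives about 1.1-fold overall.

I would report about 2-fold, worded as LC3-II per unit protein in the synaptosome-enriched fraction, with the interval from your four donors per group. Give the 1.1-fold alongside it as evidence that the increase is concentrated in that fraction, without dividing one by the other. Showing comparable synaptophysin enrichment and endosomal marker levels in both groups will support the attribution to terminals, though 2-fold remains an average for the fraction and not a measurement of individual boutons.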